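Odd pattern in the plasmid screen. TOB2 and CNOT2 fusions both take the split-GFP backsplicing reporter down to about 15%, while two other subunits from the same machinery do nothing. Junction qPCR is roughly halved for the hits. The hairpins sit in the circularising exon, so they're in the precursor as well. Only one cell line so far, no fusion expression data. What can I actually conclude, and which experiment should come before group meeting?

You can conclude that two fusions reduce reporter output in this line, but not yet that they act on the circle. They may well, since tethered CCR4-NOT components can repress circles despite the missing tail, by an unsettled mechanism. They could also affect splicing or deadenylate the precursor, leaving less to circularise. GFP falling further than junction RNA hints at translational repression too. The negatives mean little without expression data, and subunits of one complex often differ when tethered.

1. Before group meeting, test the hits on a transfected, purified circle with and without hairpins, alongside coat protein alone and, if available, tethered CNOT7 as a positive control. Hairpin-dependent repression would show action on the mature circle, while none would point towards the precursor.
2. If you have no circle ready, measure precursor by qPCR in your existing samples, with no-RT controls. A matching drop supports precursor loss.
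3. Blot all four fusions in parallel. The second cell line can wait.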